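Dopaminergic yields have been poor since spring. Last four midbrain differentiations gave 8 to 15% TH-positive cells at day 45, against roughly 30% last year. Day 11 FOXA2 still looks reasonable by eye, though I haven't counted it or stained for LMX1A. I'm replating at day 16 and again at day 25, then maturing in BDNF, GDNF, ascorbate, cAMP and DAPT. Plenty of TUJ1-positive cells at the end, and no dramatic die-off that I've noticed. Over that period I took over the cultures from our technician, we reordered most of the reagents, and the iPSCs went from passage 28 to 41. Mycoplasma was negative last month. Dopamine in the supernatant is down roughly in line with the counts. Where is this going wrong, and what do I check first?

My best bet is drifted patterning from a new CHIR or SHH lot, or different seeding density since the handover. FOXA2 can't exclude this, because it marks floor plate beyond the midbrain too.

First, count FOXA2/LMX1A/OTX2 co-staining at day 11, aiming for over 70%, and check EN1 at day 16. Low OTX2 suggests hindbrain (reduce CHIR), while OTX2 without EN1 suggests diencephalon (increase it). Titrate fresh CHIR at your usual dose and 15 and 30% either side, using fresh SHH and the technician's actual density.

Next, suspect the iPSCs. Run an early vial alongside, and switch if it wins. Check karyotype and 20q11.21 gain.

If progenitors look right, count TH with and without the day 25 replate, since selective losses are easily missed, and replace the GDNF and ascorbate.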